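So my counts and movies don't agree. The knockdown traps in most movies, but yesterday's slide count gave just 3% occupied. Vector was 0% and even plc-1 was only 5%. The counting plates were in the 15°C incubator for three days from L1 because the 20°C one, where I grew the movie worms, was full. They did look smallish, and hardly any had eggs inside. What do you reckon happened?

Your counting worms were almost certainly too young. Three days from L1 at 15°C only gets them to late L4 or early adulthood, so most hadn't ovulated and had nothing to trap. That explains the low plc-1 too, and leaves your movies standing.

1. If you still have the plates and they have food, recount after another 24 to 36 hours.
2. Otherwise, repeat at 20°C for about 65 to 72 hours, matching the movie worms. At 15°C, allow four and a half to five days.
3. Before fixing, check that vector animals have a row of eggs in the uterus, and score plc-1 first. Most of its spermathecae should be occupied.

If plc-1 stays low in proper adults, remake the IPTG plates and grow fresh cultures.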